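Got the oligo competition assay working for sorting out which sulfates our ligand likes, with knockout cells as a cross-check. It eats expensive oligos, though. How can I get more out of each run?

The biggest saving usually comes from shrinking the volume and running fewer full curves. Try 20 to 25 µL in V-bottom plates for flow, or a 384-well plate for a protein binding assay. Seal the plate, and check with cheap heparin that the smaller format gives the same IC50.

Next, reduce the ligand to the lowest concentration that gives a solid signal, ideally at or below its apparent Kd, because excess ligand takes more competitor to block. Using fewer cells or less coating helps for the same reason. Preincubate ligand and oligo for about 30 minutes in the final assay volume.

Screen each oligo in duplicate at two concentrations tenfold apart, chosen from your existing curves. Save six-point, threefold titrations for the informative pairs, which have the same length and differ in one type of sulfate. Selectively desulfated heparins can answer the broad N, 2-O and 6-O questions cheaply, though they are less precisely defined.

If you use flow, dye-barcode the wild-type and knockout cells and mix them in one well, checking once that they behave as they do separately. Keep stocks in small frozen aliquots and prepare dilutions with minimal overage.

For screening dozens of structures, a glycan microarray uses far less material, although immobilization can change binding, so confirm the hits in your competition assay.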